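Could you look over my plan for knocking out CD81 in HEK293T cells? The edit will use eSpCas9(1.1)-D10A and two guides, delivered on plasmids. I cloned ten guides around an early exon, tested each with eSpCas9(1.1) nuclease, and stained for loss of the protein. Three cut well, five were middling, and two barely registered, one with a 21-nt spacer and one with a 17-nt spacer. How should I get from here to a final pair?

Put all ten guides back on the table, and let the nickase choose among pairs. A guide that cuts poorly with the nuclease, even an extended or truncated one, can work well in a D10A pair. The reason is unsettled: D10A needs only the HNH domain, so poor RuvC cutting may be irrelevant, or a strong partner may compensate.

1. List every opposite-strand, PAM-out pair up to roughly 100 bp apart, giving each guide several partners where possible.
2. Transfect each pair with eSpCas9(1.1)-D10A in three independent replicates. Include non-targeting and single-guide controls, keeping total DNA constant.
3. Measure the transfected fraction around day 3 and CD81 loss around day 10.
4. Rank pairs by (knockout fraction − background) / transfected fraction, using replicate variation to judge ties.
5. Repeat the leaders and sequence across both nicks, expecting mostly deletions. Break ties by predicted off-targets.

Drop a guide only when all its pairs are clearly outperformed. Evidence for rescue covers few targets, so your own pairs must show whether these weak guides are useful.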